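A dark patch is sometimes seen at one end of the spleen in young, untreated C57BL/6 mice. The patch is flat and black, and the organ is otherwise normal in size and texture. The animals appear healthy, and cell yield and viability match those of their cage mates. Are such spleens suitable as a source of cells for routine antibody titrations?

Yes, they are suitable. A flat black patch at one end of an otherwise normal spleen is almost certainly splenic melanosis, a harmless melanin deposit well recognized in C57BL/6 and other pigmented mice. With normal yield and viability, there is no reason to exclude these animals.

Process the whole spleen as usual, filter through a 70 µm strainer, and include your normal viability dye and unstained control. You can trim off the patch, but it isn't necessary. For a titration that transfers well, match the cell number, staining volume, time and temperature to the planned experiment, typically one million cells in 100 µL for 20 to 30 minutes at 4°C.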